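At millimolar concentrations, a reagent can modify a cysteine in a channel pore almost as fast as it ever will. Cutting the active reagent severalfold then changes little, probably because the reaction waits on a slow movement that exposes the site.

Skeleton-forming genes in sea urchin embryos are similarly undemanding. They require β-catenin, but about 20 minutes of its production after fertilization suffices, so a later block leaves them on. The mechanisms differ, but each response levels off long before its input does.

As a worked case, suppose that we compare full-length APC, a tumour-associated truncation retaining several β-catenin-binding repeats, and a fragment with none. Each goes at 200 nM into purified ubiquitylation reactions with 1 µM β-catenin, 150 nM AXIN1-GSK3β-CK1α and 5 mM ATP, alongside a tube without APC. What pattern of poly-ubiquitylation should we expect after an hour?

This response also has an upper limit, since no more than all the substrate can be modified. Phosphorylation corresponds to the ample reagent or the early burst, and the AXIN1 complex supplies plenty without APC. If it converts half the substrate, no variant can exceed twofold stimulation. The lanes will therefore look much alike. Specifically, in this system, a partly active truncation appears no better than an inactive fragment.

To resolve them, restrain GSK3 in all four tubes. Add about 5 µM CHIR-99021 before ATP and stop at 30 minutes, checking the dose by titration. The inhibitor competes with ATP, so the reaction survives, and it survives best with APC. Now expect tiers: about sixfold stimulation by full-length protein, probably around half as much by the truncation, and none by the fragment lacking repeats.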